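# Measuring superoxide with MitoSOX in worms given sulfide donors

The hydrogen sulfide donor sodium GYY4137 can quench MitoSOX when the two share a C. elegans growth plate. Dosing and staining together can then give barely fluorescent worms that are easily misread as proof of an antioxidant effect. Whenever a treatment disables a probe, low signal cannot establish that its target is low.

The evidence is qualitative and applies to 100 µM donor with 10 µM dye on NGM agar. Quenching happens on the plate itself, probably leaving too little working probe to reach the worms, although superoxide may also truly fall. The chemistry is unknown, and an impurity or concentrated premixing could be responsible.

Interference shouldn't be assumed for other donors or doses. AP39 shows no quenching at the much lower doses of 100 pM and 100 nM. Check any new combination by default, since a few plates can prevent a false conclusion.

## Check compatibility

1. Prepare worm-free seeded plates with vehicle, compound, dye plus vehicle, and dye plus compound, using your intended mixing order and incubation time.
2. Subtract each dye-free background and compare fluorescence. If the dye control is too dim, oxidize both dye groups equally.
3. Treat lower signal with compound as interference.

## If the compound is compatible

Co-exposure is a workable method.

1. Prepare seeded plates with compound or vehicle and 10 µM MitoSOX, calculated over the whole plate volume.
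2. Grow worms on them from L1 to young adulthood at 20 °C.
3. Clear gut dye on seeded, dye-free plates for 1 hour.
4. Image the terminal pharyngeal bulb.

## If the compound interferes

Separate staining is the first thing to try, but it isn't established that this restores a valid reading. Carried-over donor could still interfere, and treatment effects could fade during staining.

1. Treat worms with compound or vehicle on dye-free plates.
2. Include a carryover control by exposing some vehicle worms to the compound briefly, just before washing.
3. Wash all groups and stain on compound-free plates with 10 µM MitoSOX.
4. Clear and image as above. The carryover control should match vehicle worms, though this cannot exclude interference from internalized donor.

## Choose the method

Keep ordinary plate dosing for dye-free endpoints such as thrashing. Keep co-exposure for compounds that pass the check, confirming any near-background worm signal by another method. If a compound fails, set aside its co-exposure data and validate either separate staining or an independent redox sensor with that compound.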